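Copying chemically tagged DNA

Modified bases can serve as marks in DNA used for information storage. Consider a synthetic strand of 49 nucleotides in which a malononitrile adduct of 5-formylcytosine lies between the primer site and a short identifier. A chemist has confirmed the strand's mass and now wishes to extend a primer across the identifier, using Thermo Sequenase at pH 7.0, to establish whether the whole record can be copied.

Success depends chiefly on which nucleotide enters opposite the mark. Both A and G can do so, but the polymerase pauses after A. Enriching dATP, as the adduct's reputation for reading as T suggests, therefore increases truncation.

The chemist should supply fourfold more dGTP than dATP, at 150 and 37.5 µM respectively, with 75 µM of each remaining dNTP, and extend at 60 °C for two hours. Because evidence covers few templates, she should compare stalled and complete products on a gel, cautiously lowering dATP further if stalling dominates.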